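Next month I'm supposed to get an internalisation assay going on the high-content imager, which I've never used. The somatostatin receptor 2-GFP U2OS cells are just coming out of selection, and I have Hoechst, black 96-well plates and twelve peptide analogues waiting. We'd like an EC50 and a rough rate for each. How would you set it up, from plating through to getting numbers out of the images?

I'd use fixed plates and measure GFP puncta per cell. Book imager training now, freeze early stocks, and check for even membrane fluorescence, sorting if necessary.

1. Seed about 10,000 cells per well in clear-bottomed imaging plates, aiming for 70% confluence next day.
2. Pilot vehicle against 1 µM somatostatin-14, aiming for Z′ around 0.5 or better. Bring this plate to training.
3. Dose for 30 minutes at 37 °C in serum-free medium with HEPES and 0.1% BSA to limit peptide sticking. Use ten half-log concentrations down from 1 µM in duplicate, with both controls on every plate.
4. For rates, add a near-maximal concentration 60, 30, 20, 10, 5 and 2 minutes before fixing everything together, including untreated wells.
5. Fix in 4% formaldehyde for 15 minutes, stain with 1 µg/ml Hoechst, and leave in PBS.
6. Image four to six fields at 20x, confocal if available, with exposure fixed so positive-control puncta don't saturate.
7. Segment nuclei, expand to cells, exclude GFP negatives, and use the spot module to calculate punctate over total GFP.
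8. Normalise to controls, then fit four-parameter curves for EC50 and single exponentials for half-times, across three independent days.

SSTR2 often gathers beside the nucleus, so try perinuclear intensity if spot detection struggles. Live imaging is worthwhile later for finer kinetics.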